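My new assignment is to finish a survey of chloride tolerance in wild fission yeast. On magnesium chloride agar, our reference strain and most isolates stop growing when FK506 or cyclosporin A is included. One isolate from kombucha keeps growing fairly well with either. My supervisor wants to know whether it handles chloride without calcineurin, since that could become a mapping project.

What would we actually be mapping? It could just be drug tolerance. The two compounds use different binding proteins, but both might inhibit poorly in this isolate, however well they work in the reference. My working expectation is that a knockout will be more chloride sensitive than these plates imply.

I need two independent deletions of ppb1, the catalytic subunit gene, in both backgrounds, preferably with native-locus rescue. I'll spot fivefold dilutions with and without magnesium chloride, on vehicle and each drug. Comparing the undrugged mutant with its parent gives dependence, about 5^n-fold for n lost spots, after allowing for defects without salt. A mutant that does worse than its drugged parent points to partial inhibition, while further drug damage to the mutant suggests another target.

Even a knockout that keeps growing on plates won't settle it, because it could do as badly as the reference knockout in liquid. I'll run triplicate shaken cultures before proposing any crosses. The precedent is slim and comes from a different fungus, so I can't predict the size of either gap.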